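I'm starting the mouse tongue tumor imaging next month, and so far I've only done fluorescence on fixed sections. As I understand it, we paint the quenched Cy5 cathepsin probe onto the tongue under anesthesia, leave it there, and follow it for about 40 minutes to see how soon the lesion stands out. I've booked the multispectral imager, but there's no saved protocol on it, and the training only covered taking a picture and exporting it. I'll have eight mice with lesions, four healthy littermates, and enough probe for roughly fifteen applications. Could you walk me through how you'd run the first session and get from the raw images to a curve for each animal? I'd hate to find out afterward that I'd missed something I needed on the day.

I'd rehearse on one lesion mouse and one healthy littermate, then lock the settings. Twelve animals leaves three spare applications, so reserve one for an inhibitor control.

1. Beforehand, save a protocol with excitation near 620 to 640 nm and emission around 660 to 750 nm in 10 nm steps. Test exposure on enzyme-activated probe, staying below half saturation, with autoexposure off.
2. Use approved injectable anesthesia, since nose cones obstruct access. Plan for an hour, with warming, eye ointment and top-ups.
3. Gently extend the tongue over black nonfluorescent plastic, with a fluorescent reference in view.
4. Take white-light and spectral images before applying probe. These provide your baseline, autofluorescence and stage spectra.
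5. Apply a fixed volume, around 5 to 10 µL, avoiding pooling. Image immediately, then every two minutes, keeping damp gauze nearby to limit drying.
6. Save raw cubes and timestamps, and collect tongues for histology at endpoint.
7. Unmix everything with autofluorescence, stage, intact probe and activated probe spectra. Intact probe still glows, mimicking activation, but its spectrum may differ. Sample it on healthy tongue immediately after application, and activated probe on the lesion at peak, subtracting autofluorescence from both. Check that healthy tongue stays low in the activated channel. If the two spectra differ no more than replicates, or unmix erratically, use one Cy5 spectrum.
8. Draw lesion and adjacent normal regions on the white-light image, adjusting for movement. Use matching sites in controls.
9. Subtract each region's baseline from its mean counts per second in the activated channel, then plot both curves and their ratio.

Define "stands out" beforehand, for example a ratio above two for three consecutive frames.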